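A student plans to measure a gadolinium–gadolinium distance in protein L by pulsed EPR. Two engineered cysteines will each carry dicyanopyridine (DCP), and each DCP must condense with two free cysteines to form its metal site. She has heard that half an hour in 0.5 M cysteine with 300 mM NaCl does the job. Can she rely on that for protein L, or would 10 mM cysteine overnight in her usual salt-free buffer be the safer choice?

**1. What would she risk with the dilute overnight reaction?**

She would risk losing a night and making an EPR sample with unfinished metal sites. On DCP-tagged GB1, 10 mM cysteine without salt converts neither nitrile in that time. Including 300 mM NaCl brings only one into reaction, and the second generally lags unless cysteine reaches about 100 mM. Her experiment is especially demanding, since the intended distance comes from molecules in which both sites are complete, with four nitriles converted in all.

**2. How much confidence does the concentrated recipe deserve?**

It deserves to be her first choice. It converts both nitriles on GB1 in 30 minutes, and conversion is close to complete on ERp29 and maltose binding protein, even at selenocysteine sites. The stated amounts are enough for those proteins, which does not make them the least that would work. Protein L could turn out to be more or less sensitive to salt than GB1, and her two sites could differ from each other. That is a reason to check her product, and it offers no support for using dilute, salt-free conditions.

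**3. What should she do, and what result lets her continue?**

After attaching DCP, she should remove excess reagent by exchanging into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl, and verify by intact mass that both sites carry DCP. She should then incubate 50 µM protein with **0.5 M cysteine, 300 mM NaCl** and 50 mM Tris-HCl for **30 minutes** at 25 °C. The mixture should contain 10 mM TCEP to avoid a cystine precipitate and be adjusted to pH 7.5.

Each condensation adds 104 Da, giving 208 Da per finished site and **416 Da** for her doubly tagged protein. A gain of 312 Da means that one nitrile remains. She should use the concentrated recipe, and exchange into EPR buffer and add gadolinium once the mass shows +416 Da.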